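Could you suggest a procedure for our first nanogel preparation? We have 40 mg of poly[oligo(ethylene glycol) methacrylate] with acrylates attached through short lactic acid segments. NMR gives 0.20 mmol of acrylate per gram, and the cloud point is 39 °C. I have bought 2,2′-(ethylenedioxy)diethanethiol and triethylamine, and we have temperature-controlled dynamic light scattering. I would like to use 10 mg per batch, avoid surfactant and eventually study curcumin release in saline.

Most people would dissolve everything in cold water and heat it quickly. That can produce small particles, but they may be barely crosslinked and dissolve when cooled. The likely reason is that the chains collapse while the dithiol and amine stay largely in the water. Your most important step is therefore to mix all three in tetrahydrofuran (THF), so that they enter the hot water together.

1. Calculate the dithiol as 0.5 × polymer mass × acrylate content. For 0.010 g at 0.20 mmol/g, you need 1.0 µmol, or about 0.18 mg.
2. Bring 60 mL of deionized water to 70 °C in a fume hood. Leave the flask vented, because THF boils at 66 °C. Save the saline for later, since physiological salt during formation can make particles several times larger.
3. Dissolve 10 mg of polymer in 20 mL of THF. Add 0.18 mL of a 1 mg/mL dithiol stock in THF, followed by catalytic triethylamine. Don't rely on either reagent diffusing into particles afterwards.
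4. Without delay, drip this solution into the water while stirring hard.
5. Keep it at 70 °C for two hours, allowing about an hour for the THF to evaporate.
6. Measure size and scattering intensity hot, at 20 °C and hot again. Crosslinked particles expand and then contract, whereas unlinked ones disappear and leave almost background scattering.
7. If yours disappear, repeat the NMR measurement and vary the dithiol and catalyst amounts until they survive cooling.
8. Obtain cryogenic electron micrographs if you can, because an apparent single particle may be a cluster of smaller ones.

Treat these amounts as a first attempt. The route rests on one lightly acrylated copolymer, and where the reagents end up has not been measured. Let step 6 decide before you commit your remaining polymer.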